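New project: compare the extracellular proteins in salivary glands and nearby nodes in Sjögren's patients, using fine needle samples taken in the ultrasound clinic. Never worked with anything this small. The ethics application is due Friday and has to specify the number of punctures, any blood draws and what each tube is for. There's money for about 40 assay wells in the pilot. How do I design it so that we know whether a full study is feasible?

I'd use four patients to test which pass gives measurable, consistent protein.

- Request two 25G passes each from gland and node, plus one optional repeat per site (six punctures maximum).
- Rinse each separately into 200 µL saline and spin promptly. Freeze supernatants for protein assays and keep pellets to confirm the tissue sampled.
- Compare both passes, even if red. Without suction, a node's second pass tends to be richer and more consistent, though that's uncertain for 25G needles, diseased nodes and glands.
- Draw 5 mL of EDTA blood for plasma comparison, plus a finger-prick needleful, rinsed identically, to control for blood carryover.
- Assay one target, such as beta-2 microglobulin, using 24 wells for samples and blood controls, 12 for standards and blanks, and four for replicates and dilutions.
- Check total protein and haemoglobin by microvolume absorbance, which costs no wells.

Define success beforehand, say the same pass quantifiable and above its blood control in three of four patients per site. Include consent for storage, proteomics and pooling with concentration, your fallback if single passes are too thin.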